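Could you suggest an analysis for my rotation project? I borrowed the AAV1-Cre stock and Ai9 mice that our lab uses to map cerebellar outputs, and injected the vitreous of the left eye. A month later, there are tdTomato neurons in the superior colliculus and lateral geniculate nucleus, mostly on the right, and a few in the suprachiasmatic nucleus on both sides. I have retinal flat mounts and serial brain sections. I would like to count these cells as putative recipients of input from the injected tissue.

Your interpretation is reasonable, and you can start counting. Suprachiasmatic cells would be a possible warning sign in your labmates' cerebellar injections. There, virus deposited beside the superior cerebellar peduncle can infect the surrounding parabrachial neurons, whose targets get credited to the cerebellum. You delivered it into the eye, far from that tract, and all three of your regions are established retinal targets.

1. Use the flat mounts to record how much of each retina was labeled, since coverage will affect the totals.
2. Align the brain sections with an atlas and draw regional boundaries from a counterstain.
3. Count labeled neuronal somata at a fixed section interval. Use confocal stacks to separate cell bodies from the bright retinal axons around them.
4. Tabulate each hemisphere separately, treating the mouse as the unit of replication. A mostly crossed collicular and geniculate pattern with bilateral suprachiasmatic labeling fits mouse anatomy.
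5. Report the cells as putative retinorecipient neurons. Transfer is incomplete, so your counts will underestimate the full population.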